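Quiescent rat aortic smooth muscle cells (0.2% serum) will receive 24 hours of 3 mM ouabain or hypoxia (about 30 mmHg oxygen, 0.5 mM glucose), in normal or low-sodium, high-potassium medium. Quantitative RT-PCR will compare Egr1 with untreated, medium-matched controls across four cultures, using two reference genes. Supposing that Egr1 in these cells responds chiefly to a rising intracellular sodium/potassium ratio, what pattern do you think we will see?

High-potassium medium does more than remove the cation gradients. It also depolarises smooth muscle, admitting calcium that can induce Egr1. To mask the comparison, this would have to hold Egr1 near its ceiling for 24 hours. Such induction usually subsides within hours, cultured aortic cells tend to lose L-type channels, and medium-matched controls account for a modest baseline shift.

Potassium also competes with ouabain, and the rat α1 pump is already resistant. However, 3 mM is roughly tens of times its half-inhibitory concentration in normal medium. Weaker binding in high potassium matters little, because even complete inhibition would barely shift the ions once their gradients are gone.

Low oxygen and glucose could impair transcription as well as pumping, but 30 mmHg still supports respiration, making a general shutdown unlikely. Partial pump failure as glucose runs down is more plausible, giving a smaller ionic shift than ouabain.

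On the stated premise, Egr1 should rise clearly with ouabain in normal medium, and probably more modestly with hypoxia and low glucose. In low-sodium, high-potassium medium, both responses should be largely or wholly lost, leaving Egr1 near its matched control, because the intracellular sodium/potassium ratio can no longer rise appreciably.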